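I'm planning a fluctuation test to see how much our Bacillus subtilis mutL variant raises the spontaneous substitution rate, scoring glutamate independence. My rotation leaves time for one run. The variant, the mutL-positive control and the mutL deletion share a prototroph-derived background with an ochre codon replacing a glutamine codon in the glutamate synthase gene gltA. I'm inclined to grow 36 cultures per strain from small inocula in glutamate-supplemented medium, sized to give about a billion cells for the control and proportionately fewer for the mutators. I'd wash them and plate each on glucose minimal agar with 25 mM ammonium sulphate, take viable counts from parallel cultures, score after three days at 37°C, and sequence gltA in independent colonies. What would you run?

Your reporter should work, but look closely at how much glutamate the cultures receive. Without glutamate synthase, cells depend on the supplement for most of their nitrogen, even with ammonium present. A billion cells per millilitre need several millimolar, whereas an ordinary amino acid supplement provides about 0.3 mM. If it runs out, revertants could keep growing while everything else stops, inflating their counts and leaving you fewer cells than intended.

Mutational events will also be scarce. At a plausible few times 10⁻¹⁰ per division, your control would yield perhaps ten positive cultures out of 36, enough to estimate its rate within about twofold. Scaling down the deletion is reasonable, but the variant's rate is the unknown. If you give it fiftyfold fewer cells and it proves nearly normal, every plate could be blank. Too many events are easier to handle, since a likelihood fit can use the colony counts even when no plate is empty.

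Ochre suppressors worry me less, because they generally arise by substitution too, and your sequencing will identify colonies that retain the stop. Metabolic bypass seems unlikely to dominate, as the native glutamate dehydrogenases assimilate ammonium poorly, and it would likewise show up as an unchanged codon. Washing should keep residual growth on the plates small, and the three-day cutoff limits late arrivals.

I would run your 36 cultures per strain with about 30 mM glutamate, setting cell numbers by volume and harvesting at the same density before sporulation begins. Grow the variant at the full control size, scaling down only the deletion. Then wash, plate and sequence as planned, and estimate rates by Luria–Delbrück maximum likelihood using each strain's viable counts, reporting the fold increase with its confidence interval.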